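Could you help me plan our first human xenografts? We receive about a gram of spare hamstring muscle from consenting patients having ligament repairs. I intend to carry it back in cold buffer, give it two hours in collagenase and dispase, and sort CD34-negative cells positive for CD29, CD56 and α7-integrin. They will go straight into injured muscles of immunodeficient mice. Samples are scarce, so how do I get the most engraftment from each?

Block p38 and JNK from the operating theatre through sorting, because digestion activates both and weakens stem cells before injection. Use 10 µM SB202190 with 2.5 µM SP600125, diluted tenfold for transport and washes. Replace your two-hour incubation with two 20-minute rounds, transferring freed cells to ice-cold, inhibitor-containing buffer between them and renewing the enzymes. Cooling only at the end cannot undo the stress. Human evidence is thin and does not separate the drugs from the shorter digestion, so split an early sample and compare viability and yield per gram against DMSO alone.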